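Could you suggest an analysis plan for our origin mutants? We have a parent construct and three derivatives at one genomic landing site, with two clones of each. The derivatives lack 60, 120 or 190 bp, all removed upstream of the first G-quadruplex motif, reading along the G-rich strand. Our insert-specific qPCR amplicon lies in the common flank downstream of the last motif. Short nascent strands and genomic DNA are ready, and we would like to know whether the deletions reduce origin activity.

Use your existing primer pair for all four constructs.

A shared pair becomes misleading when an edit changes the length of DNA between the last required G-quadruplex and the amplicon. The pair then samples a different part of the nascent strand peak in each construct, and a shortened origin can look stronger merely because the amplicon is closer. Your deletions are all upstream of the motifs, while your amplicon is downstream. That distance is identical in every line, so there is nothing to compensate for.

I would proceed as follows.

1. Make a dilution series of genomic DNA from each line. Use it to check amplification efficiency and to calibrate your construct pair and control pairs.
2. Assay every nascent strand preparation with the construct pair, a pair at a strong endogenous origin, and a background pair about 5 kb from the insert. Include technical replicates and no-template controls.
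3. Convert the readings to genomic equivalents using the corresponding line's curves. This puts the loci on a per-copy basis, which matters if the insert is on only one chromosome.
4. Divide the construct value by the endogenous origin value from the same preparation. This controls for differences in nascent strand recovery. Treat the background value in the same way, and confirm that the parent stands well above it.
5. Divide each derivative's normalised enrichment by the parent's. Show the two clones separately, since agreement between PCR wells says nothing about variation between clones.

A reduction seen in both clones supports a contribution from the deleted upstream DNA to initiation at this origin. Values that match the parent within clone-to-clone variation suggest that the DNA is dispensable in this setting. As with any single amplicon, you are measuring local initiation, so loss of signal does not exclude diffuse initiation elsewhere. You can start the plates with the primers you already have.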